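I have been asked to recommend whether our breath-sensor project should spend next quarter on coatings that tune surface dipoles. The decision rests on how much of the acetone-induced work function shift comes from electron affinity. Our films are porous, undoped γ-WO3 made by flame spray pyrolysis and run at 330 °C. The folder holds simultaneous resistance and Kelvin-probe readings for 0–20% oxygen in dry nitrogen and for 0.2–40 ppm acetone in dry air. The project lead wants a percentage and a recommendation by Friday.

A quick percentage could credit dipoles with a shift that is really band bending, and commit us to coatings for no reason. It would come from fitting the oxygen points, calling that line pure band bending, and assigning acetone's distance from it to affinity. On this kind of γ-WO3, however, resistance R and work function φ can be related non-monotonically even in dry oxygen mixtures. The size and sign of my answer would then depend on which points I fitted. Oxygen adsorbing as molecules and changing surface dipoles might be responsible, though the evidence is thin.

I will work in this order.

1. I will confirm that the rig shows classical band bending with SnO2.
2. I will plot R and φ separately against oxygen concentration. This is the deciding check. Both must rise reversibly, and ln R must be linear in φ. If they fail, I will show the series unfitted.
3. I will fit the acetone run alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV and Δφ measured from clean air. Oxygen was constant there, so it may give a good line even if the oxygen run does not. Its slope is then my better guide to transduction.
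4. I will read m near one as consistent with depletion-controlled transport. A value far below one would send me to check probe noise and seek spectroscopy before naming another mechanism.
5. I will quote a single Δχ = Δφ − m_ref·kT·ln(R/R_air) only if I have an independently validated reference slope and an unchanged bulk. Otherwise, I will give a range over plausible slopes. Setting m_ref just 0.1 too low invents an affinity decrease of about 12 meV per decade of resistance drop.

A straight acetone line cannot rule dipoles out, because a proportional contribution hides in its slope. If my range spans zero, Friday's memo will say that these data do not yet justify the coating work.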